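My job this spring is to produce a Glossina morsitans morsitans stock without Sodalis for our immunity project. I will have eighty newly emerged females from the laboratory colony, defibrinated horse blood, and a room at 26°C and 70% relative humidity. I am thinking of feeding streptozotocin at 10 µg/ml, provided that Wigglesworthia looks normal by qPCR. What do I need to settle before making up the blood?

The concentration matters most, and mine has to come down. Anywhere from 2.5 to 20 µg/ml, streptozotocin atrophies the ovaries and ends larval deposition after one cycle. My eighty females would leave eighty larvae at the very most. Their Wigglesworthia would read normal throughout, so my intended safeguard would approve a treatment that could cost me the stock.

Continuous feeding at 0.5 µg/ml keeps females productive and gives fertile offspring without Sodalis. For a 40 ml batch of blood, I need 20 µg of drug.

I also need an untreated cage. I'll compare larvae per surviving female through the second cycle at least, because one round of births cannot tell me that another will follow.

Clearance should be judged in the offspring, so I'll keep pupae separated by cycle and screen each cohort by qPCR and microaerophilic culture, with untreated flies as positive controls. Cleared cohorts can then interbreed on plain blood.

I'll start 0.5 µg/ml at emergence, include it in all three weekly meals, and mate the females on day three or four without interrupting treatment.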